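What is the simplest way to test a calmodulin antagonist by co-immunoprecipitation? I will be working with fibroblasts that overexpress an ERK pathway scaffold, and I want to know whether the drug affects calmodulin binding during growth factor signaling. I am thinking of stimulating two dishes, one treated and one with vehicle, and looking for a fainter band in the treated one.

You need four dishes, and the treated band may well be the stronger one. In starved mouse embryo fibroblasts overexpressing KSR1 about ninefold, EGF strips nearly all calmodulin from the precipitate within a minute or so. CGS9343B blocks that loss but does nothing to resting binding. Your two dishes would make it seem to increase binding, when it has only preserved what was there.

For that system, starve for 16 hours in vehicle or 40 μM drug, then collect each with and without 100 ng/ml EGF for 10 minutes. Use 1 mM calcium during lysis and washing, because chelation destroys the interaction. Include an IgG control and do at least three independent repeats.

Divide calmodulin by the scaffold brought down, and call the resting vehicle value 1. Now subtract resting from stimulated for each treatment. About −1 means complete loss, and about 0 means that the complex stayed.

With another scaffold, antagonist or expression level, the direction needs checking. Add the two unstimulated dishes and judge each treatment against its own baseline.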